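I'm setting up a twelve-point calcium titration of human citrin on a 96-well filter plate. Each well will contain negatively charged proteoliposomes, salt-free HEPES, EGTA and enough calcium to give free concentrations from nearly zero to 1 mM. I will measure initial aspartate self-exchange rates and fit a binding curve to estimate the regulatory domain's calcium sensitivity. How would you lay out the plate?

When calcium is the only divalent cation, a calcium titration is also a titration of total divalent cation. Citrin in these liposomes can lose all measurable exchange without cations and regain it with calcium, even with its sensor deleted. The mechanism is unsettled, but a rising curve could clearly have nothing to do with that domain.

Give every well magnesium, which meets the same requirement. Reconstitute with 3 mM MgCl₂ and 5 mM EGTA. Run the series in 20 mM HEPES, pH 7.4, with 5 mM EGTA, starting with about 1.5 mM free magnesium because the necessary level is not established. Your top point needs about 6 mM total calcium. Calculate EGTA binding at each point, and hold free magnesium and pH constant.

Assign parallel rows to wild type, a sensor deletion with measurable activity, and a folded calcium-site mutant. Full activity in that mutant argues against magnesium substituting at the site.

If the curve is flat at full activity, report no activation constant. If it rises, repeat with more magnesium, and fit a sensor response only if it persists and the active deletion lacks it.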